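When peroxide links two engineered cysteines in an ion channel, it is easy to attribute all the lost current to the link. But peroxide can also inhibit through a single unpaired cysteine, possibly by irreversible oxidation, which inflates the estimate.

Likewise, streptomycin given to leaves to block photosystem repair also delays removal of a protective pigment, probably indirectly, although the enzyme concerned is made outside its reach. The mechanisms differ, but each reagent changes more than it was chosen to change.

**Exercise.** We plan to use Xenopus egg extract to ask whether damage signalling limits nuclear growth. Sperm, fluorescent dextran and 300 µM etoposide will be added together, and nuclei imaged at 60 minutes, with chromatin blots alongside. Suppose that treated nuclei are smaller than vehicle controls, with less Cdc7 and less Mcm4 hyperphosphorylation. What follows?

**Solution.** Etoposide is chosen to provoke signalling, as peroxide is to make a link, but it also acts on the material from which these nuclei must be built. An assembly defect could thus pass for growth control by the checkpoint.

Added with sperm, etoposide can trap topoisomerase II on decondensing chromatin, producing small nuclei and checkpoint-independent Cdc7 loss. The Mcm4 change probably needs checkpoint-driven dephosphorylation as well as that loss of spare kinase. None of this would show that signalling limits growth.

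Other laboratories' results are mixed, so compare additions at 0 and 30 minutes, with and without 5 mM caffeine. For the later addition, confirm that nuclei have formed beforehand and that the checkpoint activates afterwards. Attribute slower growth to signalling only if it appears in those nuclei and caffeine relieves it.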